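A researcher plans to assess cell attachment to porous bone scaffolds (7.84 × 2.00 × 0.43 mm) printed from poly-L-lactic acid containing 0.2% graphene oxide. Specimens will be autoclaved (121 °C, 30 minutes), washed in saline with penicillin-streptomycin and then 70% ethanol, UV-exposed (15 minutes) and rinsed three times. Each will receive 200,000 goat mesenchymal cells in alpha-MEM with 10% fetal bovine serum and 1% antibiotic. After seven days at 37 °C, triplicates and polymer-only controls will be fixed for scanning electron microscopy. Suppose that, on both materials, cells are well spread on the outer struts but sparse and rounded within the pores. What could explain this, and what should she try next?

Let's start with what the materials share. Both support spreading outside, so we should look at access to the pores before blaming graphene oxide.

Could microbes have survived inside? Thirty minutes of autoclaving is ample for something 0.43 mm thick, and a week of growth would probably cloud the medium and harm the outer cells too. We can set that aside.

Could the interior be starved? No point is more than about 0.2 mm from a face, so we'd need blocked pores or dense overgrowth. Autoclaving does take the polymer well above its glass transition, roughly 60 °C, so we should compare pore dimensions before and after, although it stays well below melting.

That leaves delivery. Pipetted cells settle on upper struts or fall through, and hydrophobic pores can trap air, excluding cells and adhesive serum proteins. Ethanol helps wet them, but that benefit is lost if they dry under UV.

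Our likeliest explanation is uneven seeding, possibly worsened by incomplete wetting. She should keep scaffolds submerged after ethanol, soak them in serum-containing medium, and seed both faces in a small volume or with gentle rotation. Confocal live/dead imaging on days one and seven will distinguish cells that never arrived from cells that later died.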